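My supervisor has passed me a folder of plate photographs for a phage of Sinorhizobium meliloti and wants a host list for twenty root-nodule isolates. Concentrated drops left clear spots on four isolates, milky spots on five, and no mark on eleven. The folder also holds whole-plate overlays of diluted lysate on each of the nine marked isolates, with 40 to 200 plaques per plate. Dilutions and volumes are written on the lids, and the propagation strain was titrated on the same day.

Milky spots would hold me up if they were the only sign of activity, with no plaques at any dilution. In that case I could not tell surface damage from replication that fails to spread in agar, and I would measure the change in titre in liquid culture before assigning host status.

Here, the overlays show countable plaques on all nine isolates, including the five milky ones. The phage has gone through successive infection cycles on each, so a broth test would only confirm what I can already see. I will score all nine as hosts.

For each overlay, I will divide the count by the plated volume in mL and by the dilution, written as a fraction, to get PFU/mL. Dividing that by the same day's titre on the propagation strain gives the efficiency of plating. Spot appearance can go in a descriptive column.

The other eleven will be entered as showing no effect in the spot assay. I can send the list today, reporting plaques on nine of twenty isolates.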